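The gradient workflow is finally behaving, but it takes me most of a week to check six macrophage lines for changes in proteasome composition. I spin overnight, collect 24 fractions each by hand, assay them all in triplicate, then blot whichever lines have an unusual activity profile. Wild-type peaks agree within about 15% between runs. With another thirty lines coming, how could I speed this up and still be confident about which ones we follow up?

Blot every line's lysate first, including the six already done, for PA28α, PA28β, β5i (LMP7), β5 and a 19S subunit. Selecting by activity can miss real changes: in mouse macrophages, PA28 loss can barely alter Suc-LLVY-AMC cleavage, and β5 replaces missing β5i, so activity may fall, hold or rise. This varies between labs and preparations, so check yours with PA28 and β5i knockout controls.

For assembly, run 20 to 30 µg on native 3 to 8% Tris-acetate gels with ATP and magnesium, overlay with Suc-LLVY-AMC, then blot for a 20S alpha subunit. Thirty lines should take a few days. Validate against your six lines, and include wild type on every gel.

Save gradients for changes that exceed wild-type scatter in two independent cultures, even with normal activity, plus a couple of apparent negatives. Collect into 96-well plates and assay single wells, since neighbouring fractions expose outliers.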